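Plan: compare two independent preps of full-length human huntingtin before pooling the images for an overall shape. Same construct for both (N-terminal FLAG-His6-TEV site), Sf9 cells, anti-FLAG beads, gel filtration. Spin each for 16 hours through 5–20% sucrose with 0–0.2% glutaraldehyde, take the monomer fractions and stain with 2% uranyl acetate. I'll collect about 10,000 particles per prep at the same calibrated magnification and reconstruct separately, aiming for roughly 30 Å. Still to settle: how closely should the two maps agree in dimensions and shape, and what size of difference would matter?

Negative stain records the molecular envelope, and the gradient crosslinking stabilizes it. At 30 Å, a protein of about 350 kDa will show its main lobes and large cavities, with small differences arising from stain depth, flattening and particle sampling. The tag could affect this comparison only if it acted differently between preps, and both carry the same few kilodaltons on a flexible terminus, so it gives no reason to expect disagreement.

The maps should therefore show the same overall shape, with principal dimensions agreeing to roughly 5–10%, or about 10 Å. I'll filter both to the same resolution, align them, check handedness and contour them to equal volume. Their Fourier shell correlation should hold to around 30–40 Å, and random half-sets within each prep will show how much difference noise alone produces.

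Surface bumps and shifts of 10–15 Å won't matter. A missing or displaced lobe, or a dimension differing by roughly 20–30 Å or more, would matter if it exceeds the half-set variation and appears in the class averages. Otherwise, I'll pool the particles.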